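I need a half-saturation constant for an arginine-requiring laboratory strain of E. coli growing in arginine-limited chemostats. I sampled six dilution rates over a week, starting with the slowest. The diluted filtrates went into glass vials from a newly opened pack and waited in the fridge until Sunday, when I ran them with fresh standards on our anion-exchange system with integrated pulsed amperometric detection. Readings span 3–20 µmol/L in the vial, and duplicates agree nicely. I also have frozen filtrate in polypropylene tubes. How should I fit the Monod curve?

Most people would multiply by the dilution factor and fit D = μmax × S/(Ks + S), where D is the dilution rate and S is residual arginine. Hold off, because your lowest concentrations largely determine Ks and are the least trustworthy.

Arginine is hardly retained on your column, and unwashed glass contributes a peak in the same place. Think of about half a µmol/L in a newly filled vial, rising to two or three over a week in the fridge. Your slowest cultures should have the least arginine, and their samples waited longest. That would tend to inflate Ks, however well the duplicates agree, and Sunday's standards cannot compensate.

Here is what I would do.

1. Put pure water in that pack's vials and in polypropylene ones. Inject it fresh and after seven refrigerated days. My figures are only loosely established, so you need your own.
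2. Convert each peak to apparent arginine, b. The percentage error is about 100 × b/C for a true in-vial concentration C. You need C above 20b to stay under 5%.
3. Remeasure the frozen filtrates using polypropylene throughout. A slight, constant negative blank is possible. If you must use glass, soak it in detergent for 12 hours, rinse thoroughly with pure water, dry at 80 °C, and still test stored blanks, since washing is unproven over time.
4. Dilute into your verified range, perhaps 1.5–30 µmol/L with a quadratic calibration, and repeat standards as the electrode ages.
5. Run uninoculated medium alone and at three spike levels, aiming for 90–110% recovery. Verify its peak with an independent separation. Don't subtract a fixed medium background, because the cells may consume the interferent.
6. Now apply the dilution factors and fit the curve by nonlinear regression, treating S as the measured response: S = Ks × D/(μmax − D).

Report the stored blank values alongside Ks and its confidence interval.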